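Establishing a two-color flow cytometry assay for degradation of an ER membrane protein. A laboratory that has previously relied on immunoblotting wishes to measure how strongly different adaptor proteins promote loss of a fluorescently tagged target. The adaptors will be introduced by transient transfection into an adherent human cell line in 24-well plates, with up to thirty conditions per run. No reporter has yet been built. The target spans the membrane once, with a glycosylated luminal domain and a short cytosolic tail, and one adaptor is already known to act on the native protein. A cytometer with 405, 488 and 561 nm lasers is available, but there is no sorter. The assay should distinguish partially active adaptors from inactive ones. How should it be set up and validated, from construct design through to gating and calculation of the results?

I'd build a stable line expressing target-GFP and free mCherry from one transcript, separated by an IRES, and identify adaptor-transfected cells with BFP. Put monomeric GFP on the cytosolic tail with a flexible linker, preserving any signal peptide. If adaptors recognize that tail, use luminal superfolder GFP instead. Use a promoter that is moderate in your line, such as SFFV U3 in HeLa. The adaptors can use CMV, but a CMV-driven target can mask their activity, probably by saturating the cell's ERAD machinery. Transduce with lentivirus at a multiplicity below 0.3 and select with antibiotic, which avoids sorting.

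Confirm ER localization by imaging and glycosylation with Endo H. The known adaptor should lower the reporter by both flow and immunoblot, with at least partial rescue by MG132 or CB-5083 if loss is through ERAD. If fractional loss is greater in mCherry-dim than mCherry-bright cells, lower reporter expression before tuning the adaptor dose. If even dim cells don't respond, move the tag.

Transfect about 250 ng of adaptor plasmid coexpressing mTagBFP2 per well, and read at 48 hours. Include duplicates, with empty vector and the known adaptor on every plate. Titrate that adaptor to establish that partial activity is resolvable.

Compensate with unlabeled and single-color cells. Gate on intact cells, singlets, mCherry and then a fixed BFP window, never GFP, collecting at least 5,000 gated cells.

Divide each well's median per-cell GFP/mCherry ratio by the empty-vector value and subtract from one to obtain fractional loss. Compare against an inactive adaptor across three independent runs, and blot for expression before calling any candidate inactive.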